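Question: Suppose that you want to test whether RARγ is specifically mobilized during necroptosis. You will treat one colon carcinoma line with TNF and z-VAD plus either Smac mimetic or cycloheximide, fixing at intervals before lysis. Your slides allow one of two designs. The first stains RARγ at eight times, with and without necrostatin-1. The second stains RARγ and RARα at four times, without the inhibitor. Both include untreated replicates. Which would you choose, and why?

Model answer: The hypothesis says that one nuclear protein is treated differently from others as a cell dies. Observations of that protein alone can't establish a difference, since it would also reach the cytoplasm if nuclear contents were escaping more widely. Finer timing doesn't resolve this, and neither does a death inhibitor, which could block either process.

In the first design, RARγ should become cytoplasmic under both cocktails, encouraging the conclusion that necroptotic signaling specifically exports it. Any block by necrostatin-1 would seem to strengthen the case. Yet the two shifts aren't equivalent. TNF plus Smac mimetic releases RARγ while RARα remains nuclear, whereas TNF plus cycloheximide and z-VAD releases both. This has to be learned by looking, and the cause of the broader release is unknown. The first design would miss it and overstate regulation.

I would choose the second, because a related nuclear protein must be imaged under every treatment before regulation or a shared mechanism is inferred. RARα is suitable, being similar in size and nuclear at rest. Even the Smac mimetic arm needs it, as selectivity can't be assumed to survive a change of cocktail or cell line. I would label both receptors alike, compare their background-subtracted cytoplasmic fractions with the untreated spread, and confirm by fractionation. For each cocktail, I would report "selective relative to RARα" if only RARγ moved, and "not specific to RARγ" if both did.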